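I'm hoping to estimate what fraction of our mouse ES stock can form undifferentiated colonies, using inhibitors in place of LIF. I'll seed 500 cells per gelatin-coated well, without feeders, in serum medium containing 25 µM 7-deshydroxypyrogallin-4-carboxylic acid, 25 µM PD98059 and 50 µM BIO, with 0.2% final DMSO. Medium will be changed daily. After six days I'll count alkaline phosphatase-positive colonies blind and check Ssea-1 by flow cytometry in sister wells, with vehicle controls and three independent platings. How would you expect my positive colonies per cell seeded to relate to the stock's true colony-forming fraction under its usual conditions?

Your count will track the stock's usual colony-forming fraction only if single cells survive and grow about as well in this mixture as in LIF. The 0.2% DMSO should be tolerated, and 25 µM PD98059 is a conventional dose.

The difficulty is 50 µM BIO. It is normally used on ES cells at roughly 1 to 5 µM, so this is at least tenfold higher. At that level it is likely to inhibit cyclin-dependent and other kinases as well as GSK3, causing arrest or death. Serum binding is unlikely to bridge that gap, sparse cells are especially vulnerable, and daily feeding renews the exposure. Your controls would not correct for this, because vehicle wells without LIF will largely differentiate, and Ssea-1 staining describes only the survivors.

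I would expect very few positive colonies, possibly none, and therefore a severe underestimate of the true fraction. To measure the stock, plate 500 cells per well in its usual LIF conditions. If you need the inhibitor version, titrate BIO over roughly 0.5 to 5 µM with the other two compounds present, and compare both total and alkaline phosphatase-positive colonies with that LIF reference.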